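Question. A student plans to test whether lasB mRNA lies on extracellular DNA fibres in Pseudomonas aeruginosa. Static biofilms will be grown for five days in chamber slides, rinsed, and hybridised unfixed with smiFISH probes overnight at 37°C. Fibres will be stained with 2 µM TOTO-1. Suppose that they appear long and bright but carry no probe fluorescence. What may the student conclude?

Model answer. One might fear that the biofilms are too young, but five days is within the period when fibres carry detectable lasB. More important is that the assay seeks a molecule already bound to a partner. Whatever holds a target can also obstruct its detection, making it seem scarce. Huntingtin aggregates offer a precedent: one antibody leaves their centres dark although another fills them, probably because the first one's site is less available inside.

Here the fibre DNA holds the RNA and denies the probes access. The result would therefore show only that no accessible lasB was detected, and reporting RNA-free fibres would risk a false negative.

Matrix mRNA must be uncovered by partial DNA digestion before hybridisation. The student should titrate RNase-free DNase I for 30 minutes at 37°C, expecting a working dose of 0.05–0.1 mg/mL, and retain an untreated sample to judge fibre damage. Scrambled-probe and lasB knockout controls need identical digestion, since undigested fibres would be blank regardless. The dose to use is the lowest giving distinct signal along fibres that remain continuous.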